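Size-exclusion chromatography is meant to tell us which plasma protein carries a drug. A palmitate-linked oligonucleotide comes off with albumin, so albumin gets the credit. Yet take albumin away and the peak can remain, perhaps because other proteins of about that size bind the drug's backbone.

Now consider measuring arginine by anion exchange. Unwashed glass vials contribute a peak at almost the same time, probably from their surface, and it gets added to the result. Even water shows it. In both cases, we've given one name to a position with several possible occupants.

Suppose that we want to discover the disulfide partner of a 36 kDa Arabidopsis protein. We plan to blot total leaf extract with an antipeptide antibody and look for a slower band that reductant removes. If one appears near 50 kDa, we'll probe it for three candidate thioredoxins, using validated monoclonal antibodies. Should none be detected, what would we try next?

You may want a fourth candidate. But our supposed complex has only the credentials that albumin had, the right size. And like the vial peak, another signal can turn up in just that place: the Rubisco large subunit. We could spend months seeking the partner in a complex that never existed.

What about its disappearance with reductant? Nonspecific signal at Rubisco can also be greater without reductant. The evidence is modest and the mechanism unknown, but that makes Rubisco our leading suspect.

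We can't swap out Rubisco as easily as a vial, so we need the equivalent of the water blank. Run a target knockout, unreduced, beside wild type, and lay the antibody image over a total protein stain. If the band survives, it's off-target. Resume the partner hunt only when a band demonstrably contains our protein.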